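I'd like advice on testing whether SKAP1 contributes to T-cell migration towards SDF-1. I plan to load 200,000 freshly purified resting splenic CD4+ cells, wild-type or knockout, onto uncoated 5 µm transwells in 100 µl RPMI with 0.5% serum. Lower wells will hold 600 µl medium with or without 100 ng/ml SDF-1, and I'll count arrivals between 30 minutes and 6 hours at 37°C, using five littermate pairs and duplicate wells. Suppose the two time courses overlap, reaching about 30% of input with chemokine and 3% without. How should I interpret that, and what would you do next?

Let's follow one cell. It comes out of the spleen, goes through purification and lands in warm, low-serum medium. It settles onto the filter, meets SDF-1 diffusing upwards, polarises and squeezes through a pore. Over the following hours the gradient weakens and some CXCR4 is internalised, but the cell remains a resting T cell. Six hours in low serum may cost a little viability, yet 30% arrival against 3% background tells us that the cells are responsive, and the early samples precede any substantial decline.

Could the dose hide a defect? At roughly 12 nM, SDF-1 gives a strong stimulus, so a small shift in sensitivity could escape us. However, our cell experiences a rising concentration at the filter, and we are watching the whole time course. To hide an important defect, the signal would need enough reserve for impaired cells to arrive just as early and just as often. That is unlikely at this ordinary working dose, so saturation gives us little reason to distrust the result.

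What does the cell need to grip? SKAP1 is best known for coupling receptor signals, with ADAP, to LFA-1 activation. On a bare filter there is no ICAM-1 coating to engage, and a lymphocyte can cross using actin protrusion and contraction with little help from integrins. That makes overlapping curves biologically sensible and sets the scope of our conclusion.

We should therefore read this as a real negative: resting CD4+ cells do not need SKAP1 for chemotaxis towards SDF-1 under these conditions. Next I would test adhesion-dependent behaviour, using ICAM-1-coated filters or chemokine-triggered arrest under flow, with LFA-1 blockade to establish integrin dependence. Anti-CD3-induced ICAM-1 adhesion would confirm the expected knockout defect. A 10–300 ng/ml titration is a cheap extension, and I would expect those curves to overlap too.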